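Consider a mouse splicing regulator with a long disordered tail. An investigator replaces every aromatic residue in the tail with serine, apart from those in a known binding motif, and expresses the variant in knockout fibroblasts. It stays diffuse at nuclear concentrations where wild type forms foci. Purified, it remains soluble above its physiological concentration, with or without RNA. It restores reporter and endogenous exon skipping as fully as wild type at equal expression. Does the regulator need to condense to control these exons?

Data of this kind come from rescue experiments, in which an altered protein is returned to cells lacking the original. Aromatic residues are common targets because their contacts often hold condensates together.

Broad substitution causes trouble when the mutant loses activity, since some of the replaced residues may have had a second job. In TDP43, for example, two tryptophans beside the conserved helix support splicing, although condensation survives their removal. A failed all-aromatic mutant therefore has to be taken apart by residue type.

The mouse variant, however, rescues fully. There is no loss of activity to misattribute, and narrower mutants are unnecessary. The ordinary reading applies, and it is documented as follows.

1. Plot the fraction of cells with foci against nuclear concentration for both proteins. Overlapping concentration ranges show that the diffuse appearance is not due to low expression.

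2. Report the solubility of the purified full-length proteins, with and without RNA, relative to the physiological concentration. This supports the imaging by showing that the mutation impairs condensation itself.

3. Express reporter activity as the skipping-dependent signal divided by the constitutive signal in each cell, and plot it against protein abundance. This shows that excess protein is not compensating for weak activity.

4. Place the curves beside those for a tail deletion and an RNA-binding deletion, which indicate what partial and severe defects look like in the assay.

5. Present the endogenous exons from stable lines at near-physiological expression, since a reporter need not represent native transcripts.

The conclusion is that detectable condensation is not required for skipping of these exons in these fibroblasts. The breadth of the substitution does not weaken it, because the protein works despite all the changes. Assemblies below the resolution of the microscope, small effects on efficiency and functions in other tissues remain possible.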